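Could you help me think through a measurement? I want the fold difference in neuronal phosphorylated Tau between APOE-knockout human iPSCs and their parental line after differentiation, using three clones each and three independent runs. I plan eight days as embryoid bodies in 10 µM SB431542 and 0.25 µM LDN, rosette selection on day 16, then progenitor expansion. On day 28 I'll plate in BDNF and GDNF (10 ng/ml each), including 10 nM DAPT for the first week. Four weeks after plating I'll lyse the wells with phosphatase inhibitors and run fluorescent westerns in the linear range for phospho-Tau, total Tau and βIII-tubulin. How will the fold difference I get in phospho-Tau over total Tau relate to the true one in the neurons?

Your measured fold difference should be close to the true neuronal one. With phosphorylation preserved and both signals in the linear range, phospho-Tau over total Tau corrects for how much Tau you load, and the antibodies' different sensitivities cancel when you divide knockout by parental.

You are lysing whole wells, though, which will probably hold some progenitors and astrocytes even after DAPT. To shift the ratio, those cells would have to supply a substantial share of the Tau, and they express very little compared with neurons. As a rough illustration, if they made up 30% of the protein and carried a twentieth of the neuronal Tau level, they would contribute about 2% of the Tau. Even if one genotype yields fewer neurons, the extra cells dilute both Tau signals together, leaving the ratio almost untouched.

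The straightforward reading therefore holds. Calculate the ratio per lane, average the runs for each clone, and compare genotypes. That estimates the neuronal fold difference at your epitope, within clone and run variation.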